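"The tissue lights up, so the enzyme is there." That's the quick reading of a probe designed to switch on in tumors. But unreacted probe is never quite dark, and without washing, its light is scored as activation. Any overlooked emitter can be mistaken for the one you're watching.

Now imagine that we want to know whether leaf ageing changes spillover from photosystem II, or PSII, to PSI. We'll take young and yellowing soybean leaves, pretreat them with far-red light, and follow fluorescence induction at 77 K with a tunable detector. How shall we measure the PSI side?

Who else is shining in that channel? PSII, our unreacted probe. Its variable light reads as spillover, so if ageing shifts the balance of the photosystems, we could invent a trend.

We can't rinse PSII away, and here's a fact you couldn't guess: its smooth tail outlives the PSI band. Contamination falls until roughly 750 nm, then grows.

So, at each age, first measure Fv/Fm, call it R, at 690 nm and every 10 nm from 730 to 780. Detect PSI at the dip. With the Fm spectrum, fit R as a mixture of PSII and pure PSI values, letting PSII's share, γ, be a straight-line tail divided by Fm. Then compare ages using (R/R690 − γ)/(1 − γ).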